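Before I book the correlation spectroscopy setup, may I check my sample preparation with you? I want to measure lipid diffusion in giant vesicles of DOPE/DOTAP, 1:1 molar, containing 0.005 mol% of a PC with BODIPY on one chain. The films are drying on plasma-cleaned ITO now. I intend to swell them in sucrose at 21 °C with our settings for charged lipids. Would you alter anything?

Giant vesicles arise when stacked bilayers take up water and part from one another. In DOPE/DOTAP, around 5 mol% aromatic dye can connect those layers at room temperature, and swelling near 3 °C is then called for. Your probe is a thousand times more dilute, and chain labels are less disruptive anyway, so the film should stay lamellar like the unlabeled pair. Proceed at 21 °C with your planned field, let the vesicles settle in osmotically matched glucose, and take your diffusion readings on clean, single-walled ones.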